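At first glance, a crab's pericardial organs seem to dump nearly all their ecdysis-triggering hormone at the molt. But the hormone sits in small regions easily lost in dissection, and molting makes the organs fragile. Missing tissue can pass for secretion while an evenly spread control peptide barely changes.

My other reading concerned vesicles loaded with a fluorescent oligo. One ultracentrifugation to clear free cargo can strip a small preparation of almost all its signal, probably through poor vesicle recovery, so a working carrier seems useless. Both times, something lost in preparation gets read as biology.

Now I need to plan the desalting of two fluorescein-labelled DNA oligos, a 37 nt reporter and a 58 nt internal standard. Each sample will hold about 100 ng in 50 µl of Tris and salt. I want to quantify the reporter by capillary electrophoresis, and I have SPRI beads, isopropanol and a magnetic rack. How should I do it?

I would be keeping one fraction and trusting a different molecule to vouch for its completeness. That fails whenever target and control are lost unequally. My standard could behave like the crab's control peptide, looking healthy while the reporter goes to waste, and I would underestimate the reporter. Unlike a torn organ, though, this loss should be adjustable through the recipe.

Unmodified short DNA needs more alcohol than I'd have guessed. At 7.5% PEG, 41% isopropanol brings back about 80% of a 58-mer but just 11% of a 37-mer, which needs 51% to reach 80%. The dye may shift those values.

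I'll start at 51%, with 163 µl of beads (20% PEG, 2.5 M NaCl) and 222 µl of isopropanol. I'll compare input and eluate for each labelled oligo at 48%, 51% and 54%, saving the supernatants, and then see whether a known mixture keeps its peak ratio.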